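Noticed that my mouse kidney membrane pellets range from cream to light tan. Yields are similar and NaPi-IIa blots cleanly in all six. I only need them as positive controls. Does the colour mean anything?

Cream to light tan is normal for kidney membrane pellets. It mostly reflects small differences in residual blood and mitochondrial content, both of which add colour through their haem proteins. With similar yields and clean NaPi-IIa bands, all six are fine as positive controls.

I'll pool them so the control is the same on every blot, and store single-use aliquots at −80°C.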